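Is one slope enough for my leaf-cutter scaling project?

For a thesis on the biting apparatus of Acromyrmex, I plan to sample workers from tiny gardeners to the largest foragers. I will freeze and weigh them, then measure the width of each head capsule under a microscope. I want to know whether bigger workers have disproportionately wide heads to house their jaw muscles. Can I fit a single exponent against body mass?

Most people would start with a straight line through log head width against log mass, and here they would be right.

Scaling work on these ants gets more involved when the response is peak bite force. Force varies with mandible opening, and workers of different sizes can bite a sensor at different angles. You then need to correct for angle and see whether a shared optimum and size-specific optima give different exponents.

You are measuring the width of a rigid capsule. No bite takes place, and the width is the same whether the mandibles are open or shut, so there is no angle effect to remove.

Use the same landmarks on every head, and weigh the ants before they dry out. Fit log width = a + b·log mass, and look over the residuals as you would for any regression. A length scales with mass to the power 1/3 under isometry, so a confidence interval wholly above 1/3 indicates disproportionately wide heads. Go ahead with the single fit, and report b with its interval.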